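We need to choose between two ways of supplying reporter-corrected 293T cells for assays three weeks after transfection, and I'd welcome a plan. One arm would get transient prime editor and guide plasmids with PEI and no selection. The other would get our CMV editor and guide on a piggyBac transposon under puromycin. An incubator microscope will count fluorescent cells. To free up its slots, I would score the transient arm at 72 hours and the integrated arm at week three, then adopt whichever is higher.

Score both arms at week three. Your schedule credits the transient arm with an edited share it won't retain. Unselected HEK293 reporter cultures lose considerable ground after 72 hours, above all with PEI, probably because the most heavily transfected cells die or fall behind. I would run the comparison this way.

1. Give the transient arm Lipofectamine LTX, FuGENE 6 or TransIT-LT1. In HEK293 cells these raise the edited fraction and soften the later fall, without preventing it.

2. Replace CMV with CAG in the transposon. In 293T cells an integrated CMV editor performs worse than transient lipofection, and CAG improves editing greatly. That improvement isn't established for a vector that also carries the guide, as yours does.

3. Link puromycin resistance to the editor with P2A, and keep selection on throughout. Over weeks, an efficient reporter guide reaches about 50–70% in this arrangement, while a poor guide remains below 10%. If your value stays low, examine editor expression before designing another guide.

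4. Image replicate cultures of both arms at 72 hours and at week three, using the same counting settings. They can sit in an ordinary incubator between sessions. A fall greater than the spread among replicates means the early image overstated your supply.

5. Don't conclude from a falling curve that the correction slows growth. If you suspect a lasting cost, sort edited cells, allow them to recover, combine them 1:1 with unedited cells and follow the proportion for twelve days. A steady proportion argues against such a cost.

6. If your assays require the transposon to be gone, confirm its removal by quantitative PCR, since excision can fail.

Put the two week-three fractions side by side, and pick your supply route from those.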